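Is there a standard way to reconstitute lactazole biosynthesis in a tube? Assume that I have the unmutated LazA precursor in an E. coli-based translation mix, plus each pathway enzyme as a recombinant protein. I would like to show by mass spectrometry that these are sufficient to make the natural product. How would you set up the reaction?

The usual instinct is to copy related pathways and run azole formation before dehydration. With LazA, that misses the natural product by one water. You get mainly an extra dehydration when LazC follows the dehydratase, and one too few when they enter together.

Starting everything together gives genuine lactazole A, with those errors amounting to under 1%. Combine the precursor with LazB through LazF, Streptomyces tRNA-Glu and its synthetase in buffer containing ATP and magnesium. After about 16 hours at 25 °C, confirm the doubly charged m/z 701.20 product against a standard.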